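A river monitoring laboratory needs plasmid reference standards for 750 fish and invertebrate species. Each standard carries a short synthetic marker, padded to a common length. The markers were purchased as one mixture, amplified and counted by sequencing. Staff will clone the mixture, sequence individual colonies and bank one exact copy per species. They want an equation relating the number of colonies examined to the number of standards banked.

Begin with how a colony arises. A marker must join a vector, enter a cell and grow on a plate. If its amplicon frequency is a and its relative success through those steps is s, its frequency among colonies is p = a·s / Σ(a·s), summing over markers.

Using a in place of p assumes that s is the same for every marker. Yet it can vary widely despite equal lengths, and amplicon reads contain no information about it. A forecast from a is thus a best case, potentially too high by tens of percentage points. Before p is known, allow for banking only half the species. Support for that figure is slight, and even cloning is possible.

It follows that p must be measured. Produce independent transformants far in excess of the intended picks, and limit outgrowth, which merely copies them. Scrape representative plates containing many more colonies than will be picked, sequence the plasmids with little amplification, and hold back other plates from that transformation. At matched read counts, weak correlation with a, vanished markers and an increased Gini coefficient signal skew.

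Now consider one pick. It is pure and readable with probability u, carries a given marker with probability p, and is an exact copy with probability q. Individually sequencing a few dozen pilot clones estimates u and q. The pick succeeds for that marker with probability u·p·q, so N independent picks all fail with probability (1 − u·p·q)^N. Therefore:

Expected standards = Σ [1 − (1 − u·p·q)^N].

Divide by all 750 for fractional recovery, with undetected markers contributing zero, and select N from the curve.

When p is tiny, a term is approximately N·u·p·q, so doubling N only doubles a negligible chance. A curve that flattens below the target therefore calls for independent recloning or resynthesis of the missing markers in a smaller mixture. Pick in batches, plot distinct exact markers against picks, adjust the forecast for any shortfall, and finish when another discovery costs more than remaking it.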